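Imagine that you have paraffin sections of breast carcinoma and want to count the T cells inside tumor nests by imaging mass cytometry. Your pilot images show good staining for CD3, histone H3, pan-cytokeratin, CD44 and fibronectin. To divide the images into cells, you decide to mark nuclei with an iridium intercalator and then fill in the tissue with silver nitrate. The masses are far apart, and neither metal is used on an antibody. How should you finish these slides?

You should finish them without the silver. Separate masses tell you that the detector can distinguish two metals, but say nothing about how the stains behave together. Silver nitrate applied after the intercalator can produce flakes holding both, with as little as 10 µM for five minutes.

Think about what that does to your count. A flake can pass for a nucleus. It also raises both signals in any cell beneath it, creating a positive correlation. The silver outline may look convincing all the while, and deleting that channel leaves the false iridium behind.

So, when the antibody incubation ends, wash twice in Tris-buffered saline. Give the intercalator ten minutes, then wash once in the same buffer for five. Dip the slide briefly in doubly distilled water to take off the salts, and let it dry overnight at room temperature.

Where does your outline come from? You already have cytoplasm in pan-cytokeratin, membranes in CD44 and matrix in fibronectin. For each, call the 0.5th percentile low and the 99.5th high, and compute (intensity − low)/(high − low). Set negative values to zero and cap the rest at one. Average the channels that stained well, and give that picture to your segmentation software along with the nuclear channel.

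Then check your work. Overlay the channels, look for shared flakes, and calculate Pearson correlations of per-cell means. Iridium ought to follow H3. If a correlation surprises you, find its source in the images before offering a biological explanation.

You may ask whether more dilute silver or chloride-free washes would help. Neither is a proven remedy, and the mechanism is unsettled. If you must have silver, stain spare sections with each metal alone and with both, rinsing in water before silver and starting near 10 µM. Proceed only if there are no flakes and the nuclear pattern is intact.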